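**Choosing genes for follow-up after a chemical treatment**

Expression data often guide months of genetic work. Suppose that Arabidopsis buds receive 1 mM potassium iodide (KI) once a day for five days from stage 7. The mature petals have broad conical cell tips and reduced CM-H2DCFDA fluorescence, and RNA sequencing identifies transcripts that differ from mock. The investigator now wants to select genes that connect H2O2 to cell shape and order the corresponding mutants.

Stain identically treated petals for both superoxide and H2O2 before calling any gene H2O2-dependent. Prolonged KI treatment raises the superoxide signal of mature petals as it lowers the H2O2 signal. H2O2 seems to restrain accumulation of its own precursor, although the mechanism in petals is unknown. An H2O2 stain alone confirms the intended effect while missing a second change that could also alter transcription.

Prepare mock, KI and 5 mM n-propyl gallate groups on the schedule used for sequencing. Sample at stage 14, since both signals normally peak then and H2O2 is barely detectable before about stage 10. Allocate sibling petals to two stains made in 50 mM phosphate buffer (pH 7.4).

Superoxide is detected by a 30-minute incubation in 40 µM dihydroethidium (DHE), with excitation at 514 nm and emission at 520–600 nm. H2O2 is detected by 30 minutes in 10 µM CM-H2DCFDA followed by three buffer washes, with excitation at 488 nm and emission at 500–570 nm.

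To avoid saturation, adjust each gain on the group expected to be brightest, which is KI for DHE and mock for CM-H2DCFDA. Inspect the others, then hold the settings constant. Measure the mid-adaxial blade, subtract background and express each treatment as a ratio to mock for that dye.

KI should give a DHE ratio above one and a CM-H2DCFDA ratio below one, whereas propyl gallate should reduce DHE. These imperfectly specific dyes give only relative values. Evidence for the increase is limited to images and is inconsistent across laboratories, so check it in the material at hand.

Where both signals move, label the candidates "KI-responsive." Their expression, like the cell shape, may reflect H2O2 loss, superoxide gain or both. Seek independent evidence of regulation by H2O2 before ordering mutants on that basis.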